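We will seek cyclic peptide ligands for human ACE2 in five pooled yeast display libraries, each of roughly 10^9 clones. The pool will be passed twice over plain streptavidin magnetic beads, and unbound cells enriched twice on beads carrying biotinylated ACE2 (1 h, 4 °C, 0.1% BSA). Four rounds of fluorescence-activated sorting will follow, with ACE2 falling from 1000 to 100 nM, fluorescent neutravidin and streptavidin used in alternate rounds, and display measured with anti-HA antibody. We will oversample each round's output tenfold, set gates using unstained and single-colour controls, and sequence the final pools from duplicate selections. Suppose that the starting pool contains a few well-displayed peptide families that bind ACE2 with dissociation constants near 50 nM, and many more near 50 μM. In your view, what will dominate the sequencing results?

The beads and detection reagents are potential targets in their own right. Streptavidin readily selects peptides with HPQ-type motifs, and some will survive depletion. To dominate, however, they must also stay bright in the neutravidin rounds, and the two proteins generally prefer different peptides. Two depletions, alternating reagents and BSA together leave little room for reagent binders or sticky clones to outcompete real ligands. Peptides recognizing the anti-HA antibody would brighten the display channel, which gives no advantage in a binding gate.

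The beads and tetrameric reagents also supply avidity, so many 50 μM clones will survive magnetic enrichment. Sorting is much less forgiving. At 1000 nM ACE2, simple occupancy is about 95% for a 50 nM binder and 2% for a 50 μM binder; at 100 nM it is about 67% against 0.2%. ACE2 dimerization or reagent cross-linking could narrow that gap, but would have to erase a difference of roughly fifty- to three-hundredfold, while washing preferentially strips weak binders.

ACE2 is also a carboxypeptidase and might trim displayed peptides. It needs an accessible free C-terminus, however, and cyclization and cold incubation make wholesale loss of the good families unlikely.

The final pools should be dominated by the few well-displayed ACE2-binding families near 50 nM, largely shared between the duplicates, with weak and reagent-binding clones as a minor background. Read counts will not rank their affinities finely, so leading clones should be titrated individually alongside a no-ACE2 stain.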